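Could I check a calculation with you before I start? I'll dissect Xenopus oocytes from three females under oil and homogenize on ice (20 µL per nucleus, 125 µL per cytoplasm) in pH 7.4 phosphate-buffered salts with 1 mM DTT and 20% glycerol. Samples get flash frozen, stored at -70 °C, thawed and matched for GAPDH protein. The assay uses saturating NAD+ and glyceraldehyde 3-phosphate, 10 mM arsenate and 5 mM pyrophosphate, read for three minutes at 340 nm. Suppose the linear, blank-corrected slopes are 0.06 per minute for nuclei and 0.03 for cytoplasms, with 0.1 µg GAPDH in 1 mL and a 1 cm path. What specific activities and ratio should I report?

GAPDH makes one NADH for each glyceraldehyde 3-phosphate it oxidizes. With arsenate present, the product hydrolyses spontaneously, so the reaction keeps running forward and the slope at 340 nm gives the rate directly. NADH has an extinction coefficient of 6.22 per mM per cm, and with your 1 mL volume and 1 cm path, dividing the slope by 6.22 gives µmol per minute.

Since you're normalizing to GAPDH protein, any inactivated enzyme still counts in the denominator, so let me think about the freezing. To create a twofold difference, it would have to destroy at least half the cytoplasmic activity while largely sparing the nuclear activity. Both homogenates get the same flash freeze and thaw in the same buffer, with 20% glycerol protecting the protein and DTT keeping the active-site cysteine reduced. Losses should be modest under those conditions. And if either sample were more vulnerable, I'd expect it to be the nuclear one, which has less total protein per microlitre to stabilize it. That would shrink your difference, so I don't see freezing as the explanation.

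For nuclei, then, 0.06 divided by 6.22 is 0.00965 µmol per minute. Your 0.1 µg is 0.0001 mg, which gives about 96 µmol per minute per mg. For cytoplasms, 0.03 divided by 6.22 is 0.00482 µmol per minute, or about 48 µmol per minute per mg. Those are sensible magnitudes for GAPDH, and three minutes at the faster rate makes only about 29 µM NADH, which fits with linear traces.

I'd report 96 U per mg GAPDH for nuclei and 48 U per mg for cytoplasms, a nuclear-to-cytoplasmic ratio of 2.0, with one unit defined as 1 µmol NADH per minute at your assay temperature and pH. Work out the ratio for each female separately, and give the mean and spread of the three.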